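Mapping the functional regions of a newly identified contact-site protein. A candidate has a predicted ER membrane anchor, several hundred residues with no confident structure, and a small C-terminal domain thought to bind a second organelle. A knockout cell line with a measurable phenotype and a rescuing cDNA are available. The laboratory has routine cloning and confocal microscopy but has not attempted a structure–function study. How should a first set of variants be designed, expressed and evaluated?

Start with about six constructs that test each region separately, express them near endogenous levels in the knockout, and score abundance, localization and rescue for each.

Choose boundaries using AlphaFold and an ortholog alignment, cutting in poorly conserved stretches a few residues clear of predicted helices. A useful first set is:

1. The full-length tagged protein, which must rescue as well as the untagged cDNA before you proceed.
2. A C-terminal domain deletion, paired with a version carrying an unrelated anchor for the second organelle, to test whether the domain does more than attach. The deletion may spread through the ER, but a long linker left free can also aggregate, as it appears to in the yeast tether Ist2. This may not apply to your protein, so check for even ER signal, including the nuclear envelope, before interpreting its phenotype.
3. The C-terminal domain alone, to test whether it recognizes the second organelle. A tandem copy can reveal weak binding.
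4. An anchor swap with an unrelated ER anchor of the same topology, to test whether the anchor does more than target.
5. A linker shortened by about half, sparing conserved motifs, to test reach.
6. A linker replaced with unrelated disordered sequence of similar length and charge, to distinguish a spacer from a binding region.

Use a monomeric fluorescent protein with a short flexible spacer, away from the binding domain and any signal peptide. Make stable pools with a weak or doxycycline-inducible promoter, and include empty vector. Transient transfection is adequate for a first look, but overexpressed tethers create contacts and can mask partial defects.

Check size and abundance by western blot, then image live with markers for both organelles. Score roughly 30 cells per construct, blinded and at matched brightness, and measure rescue in three independent experiments. Confocal overlap shows proximity only, so confirm key changes in contacts by electron microscopy.

Failure to rescue is informative only if the variant is stable and in the expected membrane. If it aggregates or disappears, move the boundary, use point mutations or, if you removed an anchor, substitute another. A variant that reaches contacts but fails to rescue suggests a function beyond tethering, which you can map with deletions of about 50 residues. If an artificial tether rescues, proximity alone is probably sufficient.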